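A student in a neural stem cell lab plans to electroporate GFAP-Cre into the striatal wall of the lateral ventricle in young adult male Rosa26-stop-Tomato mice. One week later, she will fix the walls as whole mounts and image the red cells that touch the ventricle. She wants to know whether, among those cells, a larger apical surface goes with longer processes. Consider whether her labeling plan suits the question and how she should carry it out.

**1. When does electroporation of this wall give a misleading answer?**

It misleads when the label is expected to appear in neurospheres. In adult mice, electroporated Cre plasmids mark surface cells that yield a few olfactory bulb neurons but no spheres, with GFAP, Nestin or CAG as the promoter. An experiment that needs labeled spheres therefore uses tamoxifen-induced GFAP-CreERT2 reporter mice, at the price of labeling GFAP-positive cells throughout the niche.

**2. Does that difficulty affect this student's measurement?**

No. She is measuring the shapes of labeled ventricle-contacting cells in fixed tissue. Electroporation is a valid way to label those cells, and nothing in her question depends on their ability to form spheres. Whatever the reason that sphere-forming cells are missed, the cells she wants to measure are the ones the plasmid reaches. Delivery from the ventricle is an advantage here, because it concentrates the label at the surface she will image. Tamoxifen induction would add deeper GFAP-positive cells that she has no use for.

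**3. What steps should she follow?**

She should follow the ordinary procedure. Under her approved surgical protocol, she injects the plasmid into the lateral ventricle and delivers five 200 V pulses through 7-mm electrodes, with the positive electrode placed to draw DNA toward the striatal wall. After a week, she dissects out the wall, fixes it, and stains a junctional marker such as beta-catenin to outline the apical surfaces. She mounts it with the ventricular face toward the coverslip and collects confocal stacks from the surface inward.

For each red cell that reaches the ventricle, she outlines the apical area and traces the processes through the stack. She then relates process length to apical area, keeping cells grouped by mouse. She should go ahead with GFAP-Cre electroporation exactly as planned.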